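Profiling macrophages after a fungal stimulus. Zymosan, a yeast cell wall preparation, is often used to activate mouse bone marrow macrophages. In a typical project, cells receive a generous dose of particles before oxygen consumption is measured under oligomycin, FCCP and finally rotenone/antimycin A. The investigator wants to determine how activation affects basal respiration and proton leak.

Begin with a pilot in which vehicle replaces FCCP in half of each condition's wells. During heavy mycobacterial infection, FCCP followed by the inhibitors can lift the supposed background above baseline, turning both calculated parameters negative. Whether zymosan does likewise needs checking.

If both halves finish alike, calculate conventionally. If the FCCP half finishes higher, average that condition's post-inhibitor minima from the vehicle wells. Deduct this figure from the last baseline rate to obtain basal respiration, and from the lowest oligomycin rate to obtain leak.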